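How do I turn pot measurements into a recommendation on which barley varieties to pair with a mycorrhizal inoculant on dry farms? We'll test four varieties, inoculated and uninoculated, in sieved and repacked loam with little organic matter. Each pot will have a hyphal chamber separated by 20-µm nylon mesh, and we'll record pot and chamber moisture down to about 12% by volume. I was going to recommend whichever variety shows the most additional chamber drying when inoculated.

That figure could reward a variety for overcoming an obstacle that farms don't have. In drying loam, the mesh slows water even when soil touches both sides. Uninoculated chambers can stay around four to five percentage points wetter than the pot, and colonized ones about half that. The additional drying may be no more than continuous soil would allow without fungi.

The essential job is to measure that obstacle. Pack replicate cores of your loam without fungus, half with mesh at mid-height and half without. Install tensiometers 1.25 cm above and below that plane, and dry the cores at similar evaporation rates over your full moisture range. If the potential difference is larger with mesh, you have a barrier. Tensiometers give out somewhere around −80 to −150 kPa in loam, so treat drier values as extrapolations.

Next, take the pot moisture for each variety and treatment, and use the retention curve to convert the corresponding lower tensiometer readings into expected chamber water contents, with and without mesh. Your calibration is working if uninoculated chambers land on the mesh prediction. Compare both treatments with both values. Should inoculated chambers land on the mesh-free one, restored flow remains unproven and a further benefit remains possible. Larger mycorrhizal plants pull more water, and a core is a different apparatus from your pot.

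Test the soil separately too, since mesh might hide gains from fungal changes to its structure. Take the mesh off intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation. This takes 12–15 days, and hyphae may decay enough to obscure their effect. Compare at both equal water content and equal potential. Conductivity can be up to roughly threefold higher in colonized loam at equal low water content but no higher at equal potential, with greater prior drying the likely source of the gain.

If the mesh changes nothing, use your planned comparison within the range tested. Otherwise, show every variety against both baselines, and don't promise farmers the full inoculated-versus-control difference.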